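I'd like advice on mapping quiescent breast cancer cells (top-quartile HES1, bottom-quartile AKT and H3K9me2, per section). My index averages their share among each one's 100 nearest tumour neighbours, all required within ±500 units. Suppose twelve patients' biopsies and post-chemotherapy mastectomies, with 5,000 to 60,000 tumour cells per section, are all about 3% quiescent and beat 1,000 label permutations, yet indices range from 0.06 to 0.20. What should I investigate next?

With 3% of cells quiescent, random mixing gives an index of about 0.03. Your values mean that a typical quiescent cell has 6 to 20 quiescent neighbours out of 100 instead of 3, roughly a twofold to sevenfold enrichment.

With a twelvefold range in tumour cell number, it is natural to ask whether the index just follows section size. For that to happen, having more cells would need to change either the neighbourhood count or the baseline share. Here every scored cell has exactly 100 neighbours, and the baseline is about 3% everywhere, so the chance expectation is the same at 5,000 cells as at 60,000. The ±500 limit also stops isolated cells from being scored against distant tissue. Smaller sections give noisier estimates, but even the smallest holds about 150 quiescent cells. If most qualify, its permutation standard deviation is roughly 0.002, tiny beside a spread of 0.14. Cell count is therefore a poor explanation, and the sections really do differ in how strongly their quiescent cells group together.

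I would next investigate what goes with that difference. Compare each patient's biopsy with their mastectomy to see whether clustering is a stable feature of the tumour or shifts after chemotherapy, and relate it to treatment response, treating twelve patients as exploratory. Then map the clusters in high- and low-index sections against vessels, stroma, necrosis and the tumour edge to look for a shared niche.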